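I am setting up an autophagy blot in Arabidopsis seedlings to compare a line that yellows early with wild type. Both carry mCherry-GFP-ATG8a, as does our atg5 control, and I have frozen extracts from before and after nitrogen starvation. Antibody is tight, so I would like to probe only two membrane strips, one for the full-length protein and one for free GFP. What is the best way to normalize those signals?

**Best answer:** Keep the first membrane whole from 20 to 100 kDa, because you could be cutting away the product. A tandem reporter can shed ATG8 and leave its two fluorescent proteins as one fragment of roughly 54 kDa. In Dictyostelium given NH4Cl, that can be the autophagy-dependent product with no free GFP detectable, and measuring only 27 kDa then hides a real defect.

That evidence is narrow, and your plants may well release free GFP. Let the atg5 line decide:

1. Predict the fragment sizes from your construct, including linkers.
2. Probe for GFP and mCherry. The joined pair will bind both antibodies, but should not bind anti-ATG8.
3. Find which fragments are weaker, relative to the full-length protein, in starved atg5 than in starved wild type.
4. Sum their background-subtracted anti-GFP signals as P, and report P / (P + full-length signal).

P may consist of the pair, free GFP or both. Use the same definition for every line, compare matching treatments, and read the result as a relative index of cleavage.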